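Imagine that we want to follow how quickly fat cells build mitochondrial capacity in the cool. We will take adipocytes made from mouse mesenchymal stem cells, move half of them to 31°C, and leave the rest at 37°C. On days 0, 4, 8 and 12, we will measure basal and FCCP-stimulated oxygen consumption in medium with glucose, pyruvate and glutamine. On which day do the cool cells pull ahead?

A hasty answer could be that they never do, and that by day 12 they have even lost reserve. You get that answer by leaving the analyzer at 37°C. There, the fully adapted cells have about two and a half times the basal respiration of controls, yet the same maximum. Measure both groups at 31°C, however, and the adapted cells have the higher maximum, with much the same fold difference in basal rate. The warm assay hides the very change we set out to follow.

So prepare two plates for every time point, each holding cool cultures and controls of the same age. Assay one at 31°C and the other at 37°C. Titrate FCCP for each group at each temperature, and subtract the respiration that survives rotenone and antimycin, since that background is higher in adapted cells at 31°C.

We know the masking is there at 12 days, but we can't say how early it begins. Keep both assays throughout, draw a separate, labeled time course for each assay temperature, and look within each for the day the groups separate.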